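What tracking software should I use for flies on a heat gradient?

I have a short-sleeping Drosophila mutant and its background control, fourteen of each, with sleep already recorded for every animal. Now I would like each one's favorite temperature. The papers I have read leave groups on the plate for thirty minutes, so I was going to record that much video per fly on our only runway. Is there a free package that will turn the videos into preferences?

Best answer: You can skip the video. A solitary fly settles in roughly three minutes, so leave it undisturbed that long and measure the temperature once where it rests. Thirty minutes is a group convention.

Your plan needs over fourteen hours, and flies prefer warmer spots as their day advances. Three minutes plus one for handling fits all 28 into two mid-afternoon hours. Alternate the genotypes.

The timing has had little testing, and sluggish mutants may need longer, so first check that readings at 3, 10 and 20 minutes agree in yours.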